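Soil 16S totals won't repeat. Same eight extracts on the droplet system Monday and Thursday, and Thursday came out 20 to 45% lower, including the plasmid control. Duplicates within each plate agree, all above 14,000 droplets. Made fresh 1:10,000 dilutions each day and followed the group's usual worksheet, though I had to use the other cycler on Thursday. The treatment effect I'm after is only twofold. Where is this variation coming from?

My best bet is the 1:10,000 dilution, with the cycler second. The plasmid fell too, which points away from the soil extracts, and duplicates from one dilution can't reveal an error in making it.

1. Dilution error or loss is likeliest, provided the plasmid was also freshly diluted. Small transfers are inaccurate, and dilute DNA sticks to plastic as it waits. Make two well-mixed steps of 10 µL into 990 µL in low-bind tubes, using low-EDTA TE with about 10 ng/µL poly(A) carrier, and load promptly.
2. The other cycler may be amplifying poorly. Weaker positives or more rain on Thursday's plots would move this to first place. Check the program, 2°C/s ramp and 40 µL volume setting.
3. The thresholds may differ, which matters with rainy 16S assays. Reanalyze both plates by the same rule before doing any bench work.

To separate the first two, make three independent dilutions of the plasmid and two extracts, then run each on both cyclers using one master mix. Differences between dilutions implicate pipetting, while an offset between plates implicates the cycler. Include a dilution made the old way and left for two hours to test for loss.

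This much drift could hide your twofold effect, so use one cycler, balance treatments across plates, and include a single-use plasmid aliquot each time. If drift persists, compare treatments within plates.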